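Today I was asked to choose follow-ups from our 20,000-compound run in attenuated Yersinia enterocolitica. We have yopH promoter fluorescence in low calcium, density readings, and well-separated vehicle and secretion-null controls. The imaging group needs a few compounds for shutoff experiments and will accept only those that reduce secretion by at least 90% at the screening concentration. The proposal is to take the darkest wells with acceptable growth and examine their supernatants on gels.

Could the reporter hide anything we need? It responds to secretion through feedback that seems, on limited evidence, to require about 70% inhibition. That would matter if I wanted compounds that merely halve secretion. The imaging group requires at least 90%, where the reporter should respond, so I will proceed as proposed. I will rank wells by fluorescence divided by density, retest the darkest, exclude toxicity and quenching, and confirm the 90% reduction on gels. Measuring secretion across the library would mainly add compounds they would reject.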